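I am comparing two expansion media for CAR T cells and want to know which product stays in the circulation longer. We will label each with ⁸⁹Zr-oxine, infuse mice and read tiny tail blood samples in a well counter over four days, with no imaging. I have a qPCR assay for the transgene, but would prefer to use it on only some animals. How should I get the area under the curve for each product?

Put the mice on deferoxamine before collecting those curves. Your counter cannot distinguish circulating cells from zirconium that dead cells have released, so exposure could come out several times too high and favor the product that dies faster. A dead-cell group would only flag that problem.

Give 50 mg/kg intramuscularly 30 minutes before infusion, then three times daily through the last bleed, alternating legs under an approved protocol. This sends most loose metal out of the body and limits bone deposition. Had you chosen ⁶⁸Ga, I would recommend deferiprone.

Keep unchelated recipients for each product, and test free isotope with and without drug to gauge leftover background. Intact cells seem to hold their label, but confirm equal retention in drug and buffer against a detergent-lysed sample.

In your qPCR subset, calculate percent injected dose per gram as 100 × cells per gram ÷ cells infused. Integrate both curves by the trapezoidal rule and look for an area ratio near one, ignoring correlation. Evidence is limited, so validate both products and check that iron depletion does not alter their behavior.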